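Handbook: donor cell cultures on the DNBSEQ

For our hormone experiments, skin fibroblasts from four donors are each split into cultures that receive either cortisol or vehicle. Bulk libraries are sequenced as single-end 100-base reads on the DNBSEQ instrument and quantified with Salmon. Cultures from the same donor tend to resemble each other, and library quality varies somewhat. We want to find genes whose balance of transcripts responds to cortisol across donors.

1. Enable Salmon's Gibbs sampling. Short reads from any instrument can match multiple isoforms, and resampling measures the extra variance that plain counts conceal.
2. After catchSalmon, take `catch$counts / catch$annotation$Overdispersion`. Both limma and edgeR work better on this scale, as do DEXSeq's gene tests.
3. Never pass that matrix to satuRn, which ranks more reliably from raw estimates. Division will not repair DRIMSeq's error rate either.
4. Assemble a DGEList with gene identifiers and run filterByExpr and normLibSizes, to remove sparse transcripts and adjust for library composition.
5. Fit `voomLmFit(y, design, block=donor, sample.weights=TRUE)` to accommodate related cultures and uneven quality.
6. Apply diffSplice with the identifiers (limma 3.64 and edgeR 4.6 or later), then topSplice for cortisol. Expect many more discoveries than satuRn gives with four donors. Treat borderline transcripts cautiously, because limma can be slightly liberal. Without random blocks or weights, prefer glmQLFit for its false discovery control.
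7. Inspect the t-test P-values, which should be uniform away from zero. This advice rests on two-group simulations, and outside findings are mixed.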